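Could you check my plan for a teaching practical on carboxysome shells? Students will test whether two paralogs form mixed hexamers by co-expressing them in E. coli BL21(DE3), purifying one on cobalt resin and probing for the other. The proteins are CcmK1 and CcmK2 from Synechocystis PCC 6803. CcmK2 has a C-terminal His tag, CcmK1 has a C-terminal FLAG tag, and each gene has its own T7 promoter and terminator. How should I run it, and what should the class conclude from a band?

Use the constructs you have. Tag placement becomes a concern with Synechocystis CcmK3 and CcmK4, where C-terminally tagged CcmK4 appears to be proteolysed and same-end tags weaken the signal. It also needs screening for any pair that nobody has tested. Your proteins are Synechocystis CcmK1 and CcmK2, whose association is readily detected with both tags at the C-terminus, so there is no reason to reclone.

1. Prepare three strains. One carries your test pair, one carries His-tagged and FLAG-tagged CcmK2 as a positive control, and one carries CcmK1-FLAG alone to reveal any sticking to the resin.
2. Grow them at 37°C to mid-log phase, add 0.2 mM IPTG and harvest after three to four hours.
3. Lyse equal amounts of cells and spin out the debris. Save samples of the total and soluble fractions so that students can confirm that the proteins were made.
4. Bind each soluble fraction to the same amount of cobalt resin. Wash with buffer containing a little imidazole, then elute in equal volumes at high imidazole.
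5. Run the eluates on a stained gel and check that CcmK2 was recovered from both strains that express it. An eluate without bait says nothing about compatibility. The monomers are close in size, so do not require a doublet.
6. Blot the soluble fractions and eluates for FLAG, with all three strains on one membrane at one exposure.

A clear FLAG band in the test eluate, with little or none in the eluate from CcmK1 alone, means that the proteins associate. The positive control shows the class how strong a band efficient mixing produces.

Students can report that their result is consistent with mixed hexamers in E. coli. Proving that both subunits share one hexamer would take native mass spectrometry with dissociation into monomers, and co-purification does not show incorporation into native shells.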